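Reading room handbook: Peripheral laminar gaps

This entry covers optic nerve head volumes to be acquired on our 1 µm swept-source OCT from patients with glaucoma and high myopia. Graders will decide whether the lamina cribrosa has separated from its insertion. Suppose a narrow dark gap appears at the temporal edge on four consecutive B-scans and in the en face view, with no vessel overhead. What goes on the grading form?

1. Enter the gap as a candidate. Conventional OCT can miss returning light because its detection depends on polarization, leaving a false band that survives averaging and can span slices and appear en face. This occurs in highly myopic glaucoma, although myopia isn't an established risk factor, so follow these steps at any refraction.
2. Obtain a polarization-diversity volume of 512 × 256 A-scans over 6 × 6 mm. Balance the reference powers so that both orthogonal channels contribute comparably.
3. Compute |E1 + E2|² from the complex channel signals and locate the candidate. This image mimics conventional OCT and confirms that you have the right slice.
4. View the same position in |E1|² + |E2|², both in cross-section and en face. This is the deciding step, because the polarization-independent image removes the false band.
5. Enter "artifact" if the gap fills in, or "probable disinsertion" if it stays dark without a vessel shadow.
6. If rescanning is impossible, the question remains open, so give the device name and enter "Suspected laminar disinsertion; birefringence artifact not excluded."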